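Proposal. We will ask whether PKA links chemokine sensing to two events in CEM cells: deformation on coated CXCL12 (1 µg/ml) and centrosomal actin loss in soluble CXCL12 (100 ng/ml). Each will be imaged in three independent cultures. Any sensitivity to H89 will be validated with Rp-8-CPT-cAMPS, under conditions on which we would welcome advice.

Review. The validating drug must contend with the enzyme's natural activator. Inhibition of this kind is surmountable, so a stimulus that generates enough activator can conceal the enzyme's contribution.

You might expect a Gi-coupled receptor to lower the activator, cAMP, but CXCL12 promptly elevates it in these cells, with calcium partly responsible. At both proposed doses the Rp compound can fail, probably for that reason. You would then discard sound H89 findings as side effects.

Please specify weaker stimulation, as a three- to fourfold reduction can reveal the antagonist's effect. Titrate the two presentations separately, including 0.3 µg/ml for coating and 25 ng/ml in solution, with antagonist fixed at 200 µM for 30 minutes. Require a clear vehicle response and include drug-matched unstimulated controls. Should only resting cells respond to the antagonist, describe the disagreement with H89 as unresolved until the titrations are complete.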